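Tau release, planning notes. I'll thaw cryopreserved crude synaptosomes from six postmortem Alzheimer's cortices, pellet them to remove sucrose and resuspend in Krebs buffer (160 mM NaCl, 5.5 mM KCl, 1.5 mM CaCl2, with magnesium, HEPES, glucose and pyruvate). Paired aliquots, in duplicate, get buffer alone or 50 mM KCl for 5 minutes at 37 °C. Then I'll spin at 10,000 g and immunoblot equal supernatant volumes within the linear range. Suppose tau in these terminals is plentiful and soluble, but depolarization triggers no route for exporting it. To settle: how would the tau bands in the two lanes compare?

Tau can reach the supernatant by export from intact terminals or by escape from broken ones. With no export triggered by depolarization, what remains is leakage and any basal release. Postmortem, frozen and thawed material contains damaged terminals, and although the first pelleting removes tau that has already escaped, more will come out during resuspension, warming and the final spin. Because tau is plentiful and soluble, even a small leak should be visible. Paired aliquots share that history, so they share the background.

Could KCl itself increase the leakage? Adding 50 mM raises osmolarity by roughly 100 mOsm on a background of about 350. That shrinks terminals modestly, which is unlikely to rupture many in 5 minutes. Depolarization will also admit calcium and trigger vesicle fusion in competent terminals, but fusion empties the vesicle lumen and opens no path for a cytosolic protein of this size. Calcium-dependent damage over so short an exposure should be small beside the leakage already present.

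The 10,000 g spin pellets synaptosomes in both conditions, and equal volumes blotted in the linear range will reflect what was left in solution. Donors may differ considerably in intensity and fragment pattern, so the comparison belongs within each pair.

Both lanes should show tau bands of about the same intensity, with a KCl-to-buffer ratio near 1 and no consistent increase across the six donors.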